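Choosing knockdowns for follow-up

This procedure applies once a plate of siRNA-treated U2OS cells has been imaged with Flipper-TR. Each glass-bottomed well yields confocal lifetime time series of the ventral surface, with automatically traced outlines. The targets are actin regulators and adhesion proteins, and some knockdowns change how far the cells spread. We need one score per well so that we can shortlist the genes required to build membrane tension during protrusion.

1. Do not rank by edge-minus-centre lifetime. Adhesion to glass shortens lifetime by around 0.25 ns, so free membrane at the outline produces a 1–2 µm rim regardless of actin dynamics. An adhesion change could masquerade as a tension hit.
2. Include wells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Their profiles flatten where the rim ends.
3. Select sectors advancing faster than 0.2 µm/min, so that scores do not merely reflect how often cells protrude.
4. Bin lifetime by inward distance d to at least 10 µm where possible, since protrusion produces a roughly linear decline on that scale.
5. Score the slope of τ_untreated(d) − τ_arrested(d) beyond the rim, pairing each knockdown with its own arrested cells. Shapes must match, ideally through micropatterns. Otherwise, fit the raw profile without its outer 2 µm.
6. Run 85 µM CK-666 as a positive control, because inhibiting Arp2/3 should weaken the slope.
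7. Record absolute lifetimes too, but interpret them cautiously, because knockdowns may alter lipid composition.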